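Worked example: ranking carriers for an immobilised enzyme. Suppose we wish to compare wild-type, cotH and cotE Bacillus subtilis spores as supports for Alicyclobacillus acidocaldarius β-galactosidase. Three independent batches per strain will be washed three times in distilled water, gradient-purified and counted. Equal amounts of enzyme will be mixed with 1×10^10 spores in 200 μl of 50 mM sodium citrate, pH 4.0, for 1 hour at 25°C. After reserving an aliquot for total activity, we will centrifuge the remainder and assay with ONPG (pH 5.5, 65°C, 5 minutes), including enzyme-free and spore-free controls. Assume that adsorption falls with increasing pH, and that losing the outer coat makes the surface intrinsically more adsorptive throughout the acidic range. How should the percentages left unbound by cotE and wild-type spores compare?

Let's follow what goes into the tube. The water washes and gradient should remove debris that could compete for enzyme, but they also leave us with near-neutral spores whose surface groups will take up protons from the citrate. Could the strains end up binding at different pH values?

We have 10 μmol of citrate, which near pH 4 absorbs roughly 6 μmol of protons per pH unit. Our spores weigh roughly 5 mg dry, and at a rough 0.1 to 0.5 μmol of protons per milligram, they could raise the pH by about 0.1 to 0.4 units. That may reduce absolute binding, but only the difference between strains affects the ranking, and that should be smaller. To reverse it, cotE spores would have to take up enough extra protons to cancel their intrinsic advantage. Having lost a protein layer, they are more likely to take up similar amounts or fewer, which would preserve or slightly widen the gap. We can check by measuring the supernatant pH.

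Next, could centrifugation mislead us? Shed coat fragments might hold enzyme in the cotE supernatant, where we would count it as unbound. They would need to carry a substantial share of the enzyme, though, and loose material should largely have gone during purification. An hour in citrate at 25°C is mild even for coat mutants, and both strains should pellet well. The 65°C step comes after separation, so it cannot change the partition, while our controls cover spore background and enzyme lost to precipitation or the tube.

We should therefore expect cotE spores to leave a smaller percentage unbound than wild-type spores, taking supernatant activity relative to the reserved total and correcting for volume. The assumptions give us the direction but not the size of the gap, which would narrow if both strains bound nearly all the enzyme.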